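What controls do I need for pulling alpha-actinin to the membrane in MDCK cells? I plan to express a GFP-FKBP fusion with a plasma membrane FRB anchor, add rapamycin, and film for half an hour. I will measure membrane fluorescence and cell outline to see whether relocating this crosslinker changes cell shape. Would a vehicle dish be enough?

Comparing rapamycin with vehicle is the standard design, but if the fusion stays put, it cannot tell you whether the dimerizer failed or the protein was held back. The second happens with DAAM1 in HeLa cells, where intact actin largely prevents recruitment over an hour. Whether your protein behaves that way in MDCK cells is unknown.

Add free FKBP in a second color to the transfection, and start with 1 µM rapamycin by itself. Binding actin does not automatically make a protein hard to recruit, so if enough alpha-actinin moves for your shape measurement, carry on as planned. If both colors stay put, troubleshoot the anchor or drug.

If free FKBP goes to the membrane and leaves alpha-actinin behind, try 500 nM latrunculin A in the same dish. Should that fail too, look at tag access and other tethers. Should it work, recruit with both drugs, wash into medium containing just the 1 µM rapamycin, and compare shapes with cells given the same latrunculin pulse and washout without rapamycin.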